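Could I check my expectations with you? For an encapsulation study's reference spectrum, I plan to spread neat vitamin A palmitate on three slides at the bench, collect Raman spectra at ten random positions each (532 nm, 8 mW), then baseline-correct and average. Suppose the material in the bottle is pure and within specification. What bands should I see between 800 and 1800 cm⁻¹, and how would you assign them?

Let's first ask whether the slide still holds what was in the bottle, since air can turn this polyene into epoxides and carbonyl compounds. Neat ester is about 1.8 M, while dissolved oxygen is roughly millimolar, so consuming all of it would alter only about 0.1% of our molecules. Diffusion replenishes oxygen near the surface within seconds to minutes, but we would need dozens of refills to convert several percent. At room temperature in subdued light, that is more likely to take hours or days than the minutes we need. Weak epoxide bands would also be competing with a very strongly scattering polyene, so freshly spread slides should represent the bottle.

What about the laser? Our 8 mW is intense at a tight focus, but the absorption peaks near 325 nm, far from 532 nm. We get some pre-resonance enhancement with little heating or photochemistry, which two successive scans at one spot can confirm.

So we should see intact retinyl palmitate, dominated by the conjugated C=C stretch near 1590–1595 cm⁻¹. At approximate positions, we also expect polyene in-plane C–H bending at 1270–1285, C–C stretching mixed with C–H bending at 1155–1160 and 1195–1200, methyl rocking at 1005–1015, and weak out-of-plane C–H wagging near 965 cm⁻¹. CH₂/CH₃ deformations appear at 1440–1460 cm⁻¹. The palmitate adds weak CH₂ twisting near 1300, chain C–C stretching at 1060–1130, faint skeletal and rocking modes at 840–890, and an ester C=O stretch near 1735–1740 cm⁻¹ that may be barely visible.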